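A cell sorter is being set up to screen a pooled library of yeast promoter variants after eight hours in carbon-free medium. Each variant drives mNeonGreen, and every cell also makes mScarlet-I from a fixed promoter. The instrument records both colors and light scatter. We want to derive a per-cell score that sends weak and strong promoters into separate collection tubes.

Sorting on green/red would put strong promoters in the weak tube whenever their cells acidified, as only some starved cells do. Signal equals protein amount times brightness times f, where f ≈ 1 / (1 + 10^(pKa − pH)). Commonly quoted pKa values suggest that f cancels, but yeast values are about 5.4 for green and 4.0 for red. At pH 5, the ratio is thus multiplied by an illustrative 0.3/0.9. Only red stays nearly proportional to protein. Rebuild with variant-driven mScarlet-I alone, and score unbudded singlets as red height / forward-scatter height, with size approximating general expression.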